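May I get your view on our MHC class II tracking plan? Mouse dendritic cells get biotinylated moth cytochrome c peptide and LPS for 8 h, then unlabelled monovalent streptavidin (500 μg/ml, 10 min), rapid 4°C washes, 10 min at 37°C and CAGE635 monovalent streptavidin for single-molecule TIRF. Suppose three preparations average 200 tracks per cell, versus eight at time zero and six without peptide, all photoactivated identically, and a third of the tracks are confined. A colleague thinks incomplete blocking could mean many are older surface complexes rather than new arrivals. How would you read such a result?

The time-zero count is what I'd look at, because any old surface complexes that escaped blocking would be labelled there too. You get eight tracks against six without peptide, so about two are attributable to incomplete blocking, compared with 194 above background after warming. That's roughly 1%. Could the blocker come off during the chase? Streptavidin releases biotin over hours, so ten minutes should uncover very little. Even if all eight initial tracks were confined, they couldn't explain the roughly 67 confined tracks per cell. I'd read these as overwhelmingly new arrivals, about a third of which are confined soon after reaching the surface.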